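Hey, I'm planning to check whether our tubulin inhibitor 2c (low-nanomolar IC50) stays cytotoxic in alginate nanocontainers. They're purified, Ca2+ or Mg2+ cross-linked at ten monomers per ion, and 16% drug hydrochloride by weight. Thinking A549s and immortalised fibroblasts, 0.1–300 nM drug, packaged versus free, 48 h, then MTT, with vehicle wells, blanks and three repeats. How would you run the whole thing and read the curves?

I'd run it as planned. Seed cells to stay subconfluent, let them attach overnight, and dose in half-log steps, matching free and packaged drug using the 16% loading and the hydrochloride's molecular weight. Include empty carriers at the top dose. After 48 h, run the MTT, subtract blanks, normalise to vehicle and fit four-parameter curves, comparing log IC50s and plateaus across three independent repeats.

Overlapping curves mean that activity is retained, which is what I'd expect, though they won't prove uptake of intact particles. A reproducible rightward shift suggests slower or incomplete release. Compare the fibroblast-to-A549 IC50 ratios for selectivity, remembering that slower-dividing cells tolerate tubulin inhibitors better and that plateaus above zero are normal.

The carrier is too dilute to confuse this. Assuming a drug of roughly 300 Da, your top dose brings about 0.5 μg/mL alginate and 0.3 μM cross-linking ion, against roughly millimolar calcium and magnesium already in the medium. You can attribute the loss of viability to 2c.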